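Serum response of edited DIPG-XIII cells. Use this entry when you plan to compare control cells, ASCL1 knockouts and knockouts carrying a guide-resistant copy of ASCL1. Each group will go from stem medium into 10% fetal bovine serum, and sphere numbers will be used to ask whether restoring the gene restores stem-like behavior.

1. Continue past the first two weeks, because every group attaches and looks similar then.
2. Maintain serum through the die-off, returning floating cells as a precaution. Controls regrow spheres afterward, and knockouts do not.
3. Count at weeks four to five, when the groups have separated. Multiply the average of ten random fields by flask area divided by field area.
4. Assay ASCL1 separately in spheres and attached cells, since attached controls eventually lose it.
5. Allow for partial rescue, and accept reproducible regrowth above the knockout level as support for specificity.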